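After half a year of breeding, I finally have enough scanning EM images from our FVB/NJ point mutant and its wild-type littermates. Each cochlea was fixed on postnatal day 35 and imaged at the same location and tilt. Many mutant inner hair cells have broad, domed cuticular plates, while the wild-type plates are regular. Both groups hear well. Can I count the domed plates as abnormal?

Yes, you can. Doming becomes ambiguous in FVB/NJ mice at around four months, when healthy plates can themselves enlarge and carry a knob. Yours were all fixed at five weeks, alongside littermates with regular plates, so that concern does not apply.

Set your cutoff from the wild types, score the images blind to genotype, and divide abnormal plates by plates examined in each mouse. Compare those fractions between genotypes as usual. The surface images are sufficient for reporting this shape difference, and good hearing does not cancel it.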